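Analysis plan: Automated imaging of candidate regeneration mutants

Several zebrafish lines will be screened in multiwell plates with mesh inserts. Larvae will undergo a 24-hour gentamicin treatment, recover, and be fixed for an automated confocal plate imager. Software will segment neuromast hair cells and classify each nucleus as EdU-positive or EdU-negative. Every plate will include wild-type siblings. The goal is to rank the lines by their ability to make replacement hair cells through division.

Put EdU in the gentamicin wells from the start, and use plain medium in the recovery plates. The burst of proliferation comes roughly 12 to 21 hours after acute injury, so much of the DNA synthesis probably precedes the transfer out of the drug. With EdU only in the recovery plates, regenerating wild types could score like undamaged fish, and the ranking would largely reflect growth and noise.

1. Load larvae at 4 days post fertilization into 200 µM gentamicin plus 500 µM EdU for 24 hours. Include wells with EdU alone for each line.
2. At the rinse, fix a subset of every group to establish how many hair cells remain.
3. Transfer the other inserts to plain medium for 48 hours, then fix and stain for EdU, nuclei and otoferlin.
4. Acquire full stacks at the same neuromast positions, and reduce the double-positive counts to one mean per larva.
5. Compute net regrowth as final hair cell number minus the corresponding group mean at the rinse.
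6. Accept a plate for ranking only if damaged wild types show more labeling than undamaged ones, whose background may be around four cells per neuromast. Regrowth with no added labeling will trigger a check of the EdU schedule.
7. Retest low-scoring lines with one-day and two-day chases and cleaved caspase-3 staining. A shortfall that deepens over time may reflect loss of newborn cells. List initial hair cell numbers beside the ranks, as small neuromasts tend to grow back small.

This schedule is a default based on known kinetics and slight, unquantified evidence that later labeling fails. Division may well continue during recovery. Any change of drug, concentration or exposure time will require a pilot plate labeled during treatment, afterward and throughout. A version using about an hour of neomycin could keep EdU in the recovery plates.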